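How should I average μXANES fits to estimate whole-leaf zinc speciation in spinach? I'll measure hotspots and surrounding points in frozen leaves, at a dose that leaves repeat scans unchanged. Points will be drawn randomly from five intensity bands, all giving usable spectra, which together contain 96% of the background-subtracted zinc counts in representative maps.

Beam damage is the usual worry, but your stable repeat scans address it.

A subtler question is whether all your points qualify for the same reason, since a shared restriction can manufacture agreement. In herpes simplex research, different polymerase blocks all wrongly suggest that a host response needs genome replication, possibly because each also lowers viral RNA.

With a microbeam, the danger is that usable points are all enriched, so they agree while bulk tissue has another dominant ligand. That requires a substantial unsampled pool. Your bands omit just 4% of the zinc, which could shift any fraction by at most four percentage points.

Go ahead with the microbeam data. Fit everything with the same standards, average within each band, and weight each band's mean by its share of the zinc counts.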